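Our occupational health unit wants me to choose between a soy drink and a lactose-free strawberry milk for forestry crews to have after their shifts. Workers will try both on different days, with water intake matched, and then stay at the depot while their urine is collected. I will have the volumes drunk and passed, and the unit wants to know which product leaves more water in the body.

Normally I would calculate (intake − urine)/intake, but that scores stool water as retained. Ordinary flavoured milk is partly malabsorbed after prolonged running and sometimes causes diarrhoea. Whether these products do that after forestry work is an open question, so I must check. Alongside urine, I will record bowel movements, consistency and approximate mass, counting none as zero. I will accept the lower-urine product if its extra stool is small beside the urine it saves. If the amounts rival each other, I will call the choice unresolved unless I can measure and subtract stool water.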